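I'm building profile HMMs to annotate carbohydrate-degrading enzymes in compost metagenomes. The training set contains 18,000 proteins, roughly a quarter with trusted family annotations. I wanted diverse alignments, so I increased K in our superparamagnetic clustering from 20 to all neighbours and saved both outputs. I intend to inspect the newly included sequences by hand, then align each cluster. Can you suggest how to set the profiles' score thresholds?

Your thresholds will depend on clean training families, and inspecting only the additions could miss most of the new contamination. Raising K also rewires existing clusters. Their members may cause most added errors, although the recruits are usually placed properly.

The evidence for this is slim, so audit both outputs against your annotations. Add the change in errors among shared proteins to the errors among gained proteins, then subtract former errors among those lost. See which term drives the total.

For training, restart at K=2 and scan temperature through complete melting. Fix the membership of each cluster that melts without producing two or more subclusters of three or more proteins. Substitute the member with the lowest summed distance to its companions, then cluster these substitutes with everything unassigned at K=6. Repeat at 20, 64 and all neighbours while additions remain accurate enough.

Restore full memberships using each protein's earliest assignment, and check for early mistakes before aligning. Finally, set each profile's threshold using held-out annotated members and nonmembers.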